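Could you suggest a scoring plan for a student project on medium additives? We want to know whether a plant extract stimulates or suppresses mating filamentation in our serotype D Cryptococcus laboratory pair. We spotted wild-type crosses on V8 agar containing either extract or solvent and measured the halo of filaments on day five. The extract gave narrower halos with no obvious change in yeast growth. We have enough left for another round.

Spend the remaining extract on finding out when filaments first appear among scattered cells. Losing a mating repressor can bring Cryptococcus filaments out by roughly 8 hours yet leave a narrower halo later. An extract that relieved repression might likewise pass for an inhibitor on day five.

1. Coat slides with thin films of V8 containing extract or solvent.
2. Prepare one equal mixture of the partners, diluted until cells lie apart but still filament on the control.
3. Run equal volumes down the tilted slides. Incubate at 26°C with identical lighting, and prevent drying.
4. Photograph the interiors at 100–200× at around 8 hours, while controls are nearly bare, then at 18 and 44 hours.
5. Divide filaments by cells in similarly populated fields.

Call it stimulation if treated cells begin sooner and score higher, whatever the halo does. Delayed, scarcer filaments support suppression.

I am extrapolating from one mutant, and findings differ between laboratories, so this may not apply to your extract. Test it by repeating the spots beside the slides and seeing whether pheromone transcripts shift in the same direction as onset.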